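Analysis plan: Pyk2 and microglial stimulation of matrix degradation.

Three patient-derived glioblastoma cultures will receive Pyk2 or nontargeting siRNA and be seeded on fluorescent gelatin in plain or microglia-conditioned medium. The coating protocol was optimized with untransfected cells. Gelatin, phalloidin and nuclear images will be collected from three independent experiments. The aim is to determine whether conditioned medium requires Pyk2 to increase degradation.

Mechanical damage will be scored before any thresholding. Knockdown cells may tear a coating that tolerates other cells, and counting those gaps could conceal or invert an inhibition. Tearing that differs between media would also distort the interaction.

A blinded reader will examine raw gelatin and actin images from all arms. Rimless dark spots near actin puncta will count as digestion. Sharp gaps bordering bright, crumpled gelatin will count as tears. Tears and folds will be omitted from both the background estimate and the degradation mask.

One threshold will then be applied. Each coverslip's endpoint will be digested area divided by nuclei, both taken from scorable regions. We will also report the percentage of cells with puncta over digested spots, torn area, and the fraction of cells excluded. Because exclusion may remove the most affected cells, results will be shown with and without it across experiments.

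These criteria have not been validated, so ambiguous conditions will be repeated with GM6001, under which tears should persist while digestion fades. Unresolvable arms will be declared unquantifiable.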